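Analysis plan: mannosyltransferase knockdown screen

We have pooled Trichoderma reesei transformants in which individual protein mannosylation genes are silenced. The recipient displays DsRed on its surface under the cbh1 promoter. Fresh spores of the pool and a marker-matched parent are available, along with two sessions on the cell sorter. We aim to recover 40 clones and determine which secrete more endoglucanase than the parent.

Sorting 13-hour germlings is the usual first choice, but glycosylation variants can look parental then, probably because secretion is still light. We will instead induce pregrown pool and parent mycelium on 2% microcrystalline cellulose for 72 hours, then digest both into protoplasts that fit the nozzle. Usable DsRed signal survives wall removal. Keeping them in 1 M sorbitol, we will sort 120 from the tail brighter than the parent, expecting a third to survive. This timing is provisional, so overlapping distributions will prompt a later harvest. Flask assays will decide which clones secrete more.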